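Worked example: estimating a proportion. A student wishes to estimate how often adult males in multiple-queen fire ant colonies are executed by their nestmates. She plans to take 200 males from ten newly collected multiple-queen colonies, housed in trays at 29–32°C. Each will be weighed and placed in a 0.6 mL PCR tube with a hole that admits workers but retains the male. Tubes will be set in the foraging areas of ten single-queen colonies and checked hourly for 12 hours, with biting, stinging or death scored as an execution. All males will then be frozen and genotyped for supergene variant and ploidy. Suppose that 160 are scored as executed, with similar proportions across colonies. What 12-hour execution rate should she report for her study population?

Let's put the numbers up first. We have 160 of 200, or 80% in 12 hours. At a steady rate, that means half the remaining males are attacked roughly every five hours. If males faced that at home, only about 4% would escape for a day, yet they need days to mature before flying. That should make us check what we've measured.

Who is doing the attacking? The males come from multiple-queen colonies, but the tubes go into single-queen colonies, so every worker they meet is a stranger from the other social form. Single-queen fire ant workers are strongly territorial and attack foreign ants, whereas multiple-queen workers are much more tolerant. With about 20 males per colony against probably thousands of workers, attackers won't run short, and discovery should take minutes against 12 hours of exposure. Even a small chance of a bite per encounter could accumulate to 80%, with no nestmate execution at all. Similar proportions across colonies only show that the hosts behave alike, and genotyping afterwards can't supply the missing nestmates.

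Could the trays and tubes provoke attacks too? Confinement prevents escape and might add some bites or deaths, but the temperature is ordinary for fire ants, and we have no particular reason to expect handling alone to turn nestmates against four males in five. A home-colony control would help size that effect, but gentler housing wouldn't fix the use of foreign workers.

So she can't report a nestmate execution rate from this design. She can say that 80% of confined males from multiple-queen colonies were attacked or died within 12 hours in foreign single-queen colonies. To answer her question, we'd return each male to his own multiple-queen colony, score attacks and deaths separately, and include worker-proof tubes for background mortality and some marked, free males to check confinement.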